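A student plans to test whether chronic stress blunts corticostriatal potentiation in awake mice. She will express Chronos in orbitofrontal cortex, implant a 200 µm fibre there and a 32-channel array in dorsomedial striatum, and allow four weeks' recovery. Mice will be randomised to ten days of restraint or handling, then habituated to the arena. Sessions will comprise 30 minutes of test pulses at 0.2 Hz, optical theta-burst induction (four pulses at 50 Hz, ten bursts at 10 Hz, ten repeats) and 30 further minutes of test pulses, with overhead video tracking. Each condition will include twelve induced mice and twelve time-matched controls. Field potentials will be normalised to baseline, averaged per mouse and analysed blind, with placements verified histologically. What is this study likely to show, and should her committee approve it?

Stress can only be shown to blunt potentiation if handled mice potentiate, so the induction pattern carries the whole study. Four pulses at 50 Hz span 60 ms, and bursts at 10 Hz begin every 100 ms. The gap between bursts is therefore just 40 ms, against 20 ms within them. Each train amounts to a second of nearly continuous stimulation averaging 40 Hz.

Chronos closes within a few milliseconds and should follow that rate, and four weeks is adequate for expression. The synapses are less certain to keep up, because depleted vesicles recover over roughly hundreds of milliseconds to seconds. Similar patterns can potentiate striatal inputs in slices, but an awake animal has intact inhibition and fluctuating dopamine. Corticostriatal strengthening generally needs postsynaptic depolarisation and dopamine arriving within roughly a second or two, and nothing here ensures either. Sustained cortical drive can also recruit endocannabinoid-mediated depression, so the response could stay flat or fall. Results in awake animals are mixed, with such patterns working in some preparations and doing little in others.

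Other concerns are better covered. Testing at 0.2 Hz delivers 720 pulses, more than the 400 used for induction, and could cause drift, but the time-matched controls will measure it. Movement and arousal alter striatal field potentials, but habituation and video tracking allow comparable periods to be examined. Light artefacts should be small with the fibre in cortex, well away from the array. Thirty minutes of follow-up restricts the conclusion to early plasticity without invalidating it.

The main risk is thus that 48 implanted mice yield little potentiation, or depression, in both conditions, leaving nothing for stress to blunt. That outcome seems somewhat more likely than not, although the direction cannot be predicted confidently from timing alone. The committee should approve the study with one condition, namely that a small pilot in unstressed, awake mice first shows potentiation with this exact protocol, relative to test-pulse controls and during comparable movement. The stress cohorts should begin only once an induction protocol has passed that test.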